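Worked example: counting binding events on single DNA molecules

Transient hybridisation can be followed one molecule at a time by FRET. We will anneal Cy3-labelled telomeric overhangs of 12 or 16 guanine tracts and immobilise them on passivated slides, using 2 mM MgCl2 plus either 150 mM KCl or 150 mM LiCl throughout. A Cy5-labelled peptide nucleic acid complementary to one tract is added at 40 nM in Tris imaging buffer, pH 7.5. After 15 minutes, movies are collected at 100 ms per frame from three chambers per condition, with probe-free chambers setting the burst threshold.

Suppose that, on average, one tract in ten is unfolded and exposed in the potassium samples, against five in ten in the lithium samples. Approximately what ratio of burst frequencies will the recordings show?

Let's write burst frequency as the number of exposed tracts multiplied by the association rate constant, the probe concentration and the chance of detecting an event. In potassium we have on average 1.2 or 1.6 exposed tracts per molecule, and in lithium we have 6 or 8. That gives five to one at either length, provided the other factors cancel.

Could lithium change binding independently of folding? The peptide nucleic acid backbone is neutral, so its pairing depends only weakly on salt. We have also matched the ionic strength and kept magnesium constant. Potassium's special effect comes from fitting the channel between guanine quartets, and a short duplex has no equivalent site. Any direct effect on association should be small beside a factor of five.

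Could bursts overlap in lithium? Taking a rough association constant of 100,000 to a million per molar per second, 40 nM gives 0.004 to 0.04 arrivals per second per exposed tract. With eight tracts, we get one arrival every 3 to 30 seconds. For bursts lasting around a second, we would merge a few percent at the slow end and about a quarter at the fast end, with 100 ms frames resolving the rest. That trims the ratio only modestly.

Finally, unfolding could move distant tracts out of FRET range. A threshold set just above the probe-free background should reach roughly 8 nm. Our overhangs are about 72 to 96 bases long, but they are flexible coils in this salt, and half the tracts remain unexposed even in lithium. Most sites should come within range, and the farthest are disadvantaged in both salts, so we expect some undercounting without losing the contrast.

The recordings should show roughly five times as many bursts per molecule per second in lithium as in potassium at both lengths, with missed events possibly bringing that nearer four.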